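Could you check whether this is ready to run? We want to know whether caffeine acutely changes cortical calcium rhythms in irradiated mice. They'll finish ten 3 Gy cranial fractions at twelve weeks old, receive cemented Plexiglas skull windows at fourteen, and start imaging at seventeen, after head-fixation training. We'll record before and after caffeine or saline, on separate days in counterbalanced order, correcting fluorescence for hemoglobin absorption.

With any before-and-after design, I look for a way the treatment could change the reporting of the signal. Inhibiting the enzyme ACAT, for instance, lets its cholesterol substrate accumulate, so an assay in intact cells overstates recovery after washout. In your field, an X-ray course can degrade an implanted window, and the poorer image then passes for lost brain activity.

For that to happen, the window must be on the mouse during irradiation. Yours go on two weeks after the final fraction, and no radiation falls between the paired recordings. Each mouse's pre-injection recording is therefore a suitable baseline for your caffeine question.

Run it as written. Calculate the change within each session, then compare caffeine with saline, paired by mouse.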